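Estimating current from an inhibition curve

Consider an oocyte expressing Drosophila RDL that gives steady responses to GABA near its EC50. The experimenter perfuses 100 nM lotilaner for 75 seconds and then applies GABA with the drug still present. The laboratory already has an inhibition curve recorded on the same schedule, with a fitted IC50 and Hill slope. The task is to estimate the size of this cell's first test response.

Before using an inhibition curve, check that its exposure conditions match those of the prediction. A mismatch matters when lotilaner and low GABA reach previously unexposed receptors together. The first peak can then exceed control, with inhibition appearing only in later pulses, and a preincubation curve predicts the wrong direction.

In this example, the receptors have already spent 75 seconds in lotilaner when GABA arrives. No overshoot is expected, and the existing curve describes exactly this kind of exposure. The standard calculation therefore applies:

Percentage of control = 100 / [1 + (C / IC50)^n].

Here C is the drug concentration, expressed in the same units as the IC50, and n is the fitted Hill slope. If the fit includes a residual plateau, retain that term as well. With an IC50 of a few tens of nanomolar, expect roughly a quarter to a third of the control current to remain at 100 nM. Divide the measured test peak by the preceding control peak, and interpret the reduction as ordinary inhibition.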